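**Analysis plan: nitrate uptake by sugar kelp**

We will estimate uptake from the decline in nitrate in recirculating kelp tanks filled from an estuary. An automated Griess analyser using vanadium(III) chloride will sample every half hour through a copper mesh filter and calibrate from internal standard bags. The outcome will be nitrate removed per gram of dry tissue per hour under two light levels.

The copper mesh sits upstream of a vanadium reduction. With that reductant, a few micromolar copper interferes even in clean standards, and the internal bags will hide the problem because they bypass the mesh. In the one estuarine system where the field bias is established, copper filters remove a fifth to most of the signal. The loss in kelp tanks is unknown, but any loss would distort the uptake slopes.

We will therefore sample through 0.45 µm polyethersulfone in a plastic holder, and see whether regular filter changes control fouling.

Any indispensable copper fitting will be tested on fresh tank water from high-tide and low-tide fills, in the order plastic, copper, plastic, with triplicates and half-hour standing times. The first plastic result must match an independent, copper-free analysis, or the analyser will be serviced. A drop beyond replicate scatter will mean removing the fitting and rechecking recovery. Full agreement will allow provisional use, monitored against independent samples taken away from the inlet.

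We will apply no correction factor, and will exclude readings taken through the copper mesh from the uptake fits.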